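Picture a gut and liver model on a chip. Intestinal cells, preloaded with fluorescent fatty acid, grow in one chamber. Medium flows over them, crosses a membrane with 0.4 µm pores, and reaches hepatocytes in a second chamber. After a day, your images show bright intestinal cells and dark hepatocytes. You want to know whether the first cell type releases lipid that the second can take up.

You may be tempted to say no, but follow the path the lipid must travel. That membrane is a sieve, just as it is in a culture insert. Albumin and exosomes fit through, while a droplet or vesicle a micrometer across may never arrive.

So whenever you run the chip, also carry some medium across by hand. Let labeled, washed donors condition dye-free medium for about a day, and collect it upstream of the membrane. Spin for five minutes at 300 × g, keep whatever floats, and make sure no cells remain. Put half straight onto hepatocytes, fresh and unfiltered. Put the other half through a 0.4 µm filter first. Use the last donor wash as your carryover control.

Image at 6 and 24 hours and subtract background. One minus the ratio of filtered to unfiltered signal estimates the share that filtration removes.

If only unfiltered medium delivers label, your chip missed real transfer. Is the carrier large? The evidence for that explanation is sparse, so rule out probe adsorption and examine the particles themselves.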